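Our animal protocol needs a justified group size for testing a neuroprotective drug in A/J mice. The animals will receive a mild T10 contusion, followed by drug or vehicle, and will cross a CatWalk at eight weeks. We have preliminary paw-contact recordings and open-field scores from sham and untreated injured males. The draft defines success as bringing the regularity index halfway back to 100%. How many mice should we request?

Base the calculation on girdle support relative to A/J shams, with four-paw support secondary. The reason follows from how a score arises:

Observed score = strain baseline + injury effect + noise.

Subtracting an injured score from 100 counts the baseline shortfall as injury. Uninjured A/J mice already have regularity near 50% and abnormal print positions, and mild contusion adds little to either. Even a complete cure would therefore miss your target.

Irregularly stepping mice can still redistribute their weight, which changes this quantity:

Girdle support = 100 × time on only both forepaws or only both hindpaws / time analyzed.

Average at least three uninterrupted crossings per mouse, then estimate the between-mouse SD and the sham–injured gap.

A difference between group means has variance 2SD²/n. Detecting a difference d with 80% power at two-sided α = 0.05 thus requires:

n = 2(1.96 + 0.84)²(SD/d)² ≈ 16(SD/d)² per group.

For halfway recovery, d is half the gap, which quadruples n.

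Evidence for this readout is narrow, so first check that your gap survives speed adjustment and accompanies an open-field deficit.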